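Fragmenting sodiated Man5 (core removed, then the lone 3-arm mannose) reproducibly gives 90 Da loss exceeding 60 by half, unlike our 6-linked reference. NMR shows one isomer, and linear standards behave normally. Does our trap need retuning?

No, I wouldn't retune. That is the expected ratio for a 6-linkage by your route. Your linear standards behave, and the NMR makes a substantial second isomer unlikely.

Your fragment isn't equivalent to the reference. A sodiated 6-linked reducing hexose normally loses 60, 90 and 120 Da at about 5:3.5:1, but this becomes about 4:6:1 when the ion is made by cleaving the 3-arm off a 3,6-branched mannose. A 3-linkage requires a 90 Da loss at least five times each of the others.

First check that you are following m/z 1257, 851 and 689, because the dehydrated series at 833 and 671 isn't comparable with a reducing sugar. Then reverse the order, following 1257, 1095 and 689. With the core removed last, the 60 Da loss should lead again, although exact ratios may vary between traps.

Man5 has three terminal mannoses, and losing any of them costs 162 Da, so you can isolate a mixture of fragments from a perfectly pure compound. Narrowing the window won't separate them, but those still branched at the reducing mannose contribute little to these three losses.

If the ratio doesn't shift, exchange the reducing-end oxygen of 3,6-mannotriose and of 3- and 6-linked mannobiose in oxygen-18 water. Isolate the triose's 367 fragment from 529, which contains both linkages, and compare it with the mannobioses. A 6-linked ion should lose the label with the neutral, making the losses 62 and 92 Da, and the labeled 3-linked standard will show how the alternative behaves.

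For routine assignments, use your NMR-verified Man5 as the reference, taken through identical stages at fixed settings, and don't convert the 90 to 60 ratio into an isomer percentage. If you need independent confirmation, permethylate, so that each cleavage leaves a mass-distinguishable scar, or use negative-ion MS2, where the usual Man5 isomer gives 6-arm diagnostic ions at m/z 647 and 629.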